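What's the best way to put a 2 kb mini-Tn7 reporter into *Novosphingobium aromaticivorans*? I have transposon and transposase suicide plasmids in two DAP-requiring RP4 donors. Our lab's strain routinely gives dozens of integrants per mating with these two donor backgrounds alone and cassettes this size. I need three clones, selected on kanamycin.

Best answer: Deliveries that need two non-replicating pieces in one cell vary greatly by host, and become a problem when the yield falls below your needs. Wild-type *Rhodobacter sphaeroides* can give no colonies this way. There, an extra conjugal helper strain recovers integrants by an unknown mechanism, and tnsABCD pre-expressed from a curable plasmid boosts recovery substantially.

Your strain, though, already gives dozens under matching conditions, and you want three. Neither change is needed.

Use ordinary triparental mating. At OD600 3, combine 1 mL washed recipient, 200 µL transposase donor and 400 µL transposon donor. Mate on DAP agar for four hours at 30°C, select without DAP, and confirm three junctions by PCR.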